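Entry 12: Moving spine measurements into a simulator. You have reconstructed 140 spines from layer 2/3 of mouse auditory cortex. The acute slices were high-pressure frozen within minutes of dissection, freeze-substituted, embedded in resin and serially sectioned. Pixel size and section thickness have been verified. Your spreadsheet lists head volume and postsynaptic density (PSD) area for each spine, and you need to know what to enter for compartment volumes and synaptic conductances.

Check the preparation first. Rescaling becomes a concern when cortical slices have been immersed in aldehydes and conventionally dehydrated. That sequence can leave heads with little more than half the volume they have in frozen tissue, while PSDs keep their size. Each structure then needs its own calibration, with provisional multipliers of 1.22 for head diameter, 1.81 for head volume and 1 for PSDs. Laboratories disagree about the effect, so anyone using that route should test those values against frozen samples of their own.

Your slices were high-pressure frozen and freeze-substituted, so they already are the reference preparation. Multiplying their head volumes by 1.81 would oversize the compartments and dilute the simulated calcium.

Proceed in the ordinary way:

1. Enter each head volume as measured.
2. Multiply each measured PSD area by your chosen conductance per unit area.
3. Record the preparation alongside the model parameters.

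In your report, describe the dimensions as near-native, since slicing can cause swelling and frozen slices only approximate the living brain.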